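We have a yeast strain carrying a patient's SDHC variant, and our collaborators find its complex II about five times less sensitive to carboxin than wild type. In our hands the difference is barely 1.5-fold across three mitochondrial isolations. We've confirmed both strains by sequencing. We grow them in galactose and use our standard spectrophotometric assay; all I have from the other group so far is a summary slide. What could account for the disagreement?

Most likely the two labs are running different assays. Carboxin blocks the quinone site, so if your standard method uses PMS with DCPIP, some electrons bypass that site and the strains can look alike. Even without PMS, added quinone competes with carboxin, and its type and concentration can shift the ratio, because the variant may alter quinone binding too.

Next, their fivefold may describe something else, such as oxygen uptake, growth or residual activity at one dose. Growth conditions and strain background come third. With three isolations and sequenced strains, another identical repeat won't help.

Ask for their protocol and raw curves, and compare absolute IC50s and plateaus. If your wild type looks more resistant or levels off well short of full inhibition, suspect quinone competition, bypass or background. If only the mutant differs, look at quinone concentration and culture conditions.

Meanwhile, compare freeze-thawed mitochondria by succinate:cytochrome c reductase, which uses the native quinone. Match uninhibited complex II activity, since loading can shift IC50s. Use 50 µM oxidized cytochrome c and 0.3 mM KCN at 550 nm, without PMS, quinone or antimycin. Activate with 20 mM succinate for ten minutes at 30 °C, titrate fresh carboxin in half-log steps, and subtract the malonate-insensitive rate, which matters most if the mutant has low activity. Repeat with 80 µM decylubiquinone to see whether it narrows the difference, and separately with 20 mM glycerol-3-phosphate replacing succinate to check that complex III is spared. Succinate-driven oxygen uptake is a good cross-check because it also uses the native quinone. If the gap persists, swap frozen mitochondria and carboxin stocks to see whether the result follows the material or the lab.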